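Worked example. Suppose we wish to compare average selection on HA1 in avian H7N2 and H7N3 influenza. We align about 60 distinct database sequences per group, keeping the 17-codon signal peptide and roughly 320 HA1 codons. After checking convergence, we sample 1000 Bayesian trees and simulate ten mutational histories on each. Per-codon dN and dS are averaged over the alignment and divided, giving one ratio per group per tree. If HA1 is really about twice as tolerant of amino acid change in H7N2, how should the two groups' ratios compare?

Let's follow the protein as it is made. The signal peptide steers it into the endoplasmic reticulum and is promptly cut off, so it never meets a receptor or antibody on the virion. It mainly needs to stay hydrophobic and cleavable. HA1 must fold, travel to the surface and bind sialic acid. We are therefore averaging two regions under different constraints, and the signal peptide may well be the more tolerant.

How much can it matter? It supplies 17 of about 337 codons, or 5%. Because we average dN and dS before dividing, a codon with almost no synonymous change cannot blow up the ratio. With similar synonymous rates across the regions, we get roughly 95% of the HA1 ratio plus 5% of the signal peptide ratio.

For illustration, let's give HA1 values of 0.20 in H7N2 and 0.10 in H7N3. If the signal peptide sits at 0.5 in both, we measure 0.215 and 0.12, a 1.8-fold difference. Even a completely neutral signal peptide gives 0.24 and 0.145, about 1.7-fold. To erase the gap, its ratio would have to be higher in H7N3 by about 1.9. That would require strong positive selection across the peptide in just one background, which is unlikely for a segment doing the same job in both.

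We should expect the H7N2 ratio to be about twice the H7N3 ratio, perhaps slightly less, with its distribution across the 1000 trees shifted clearly upward. Keeping the signal peptide does not change that reading.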